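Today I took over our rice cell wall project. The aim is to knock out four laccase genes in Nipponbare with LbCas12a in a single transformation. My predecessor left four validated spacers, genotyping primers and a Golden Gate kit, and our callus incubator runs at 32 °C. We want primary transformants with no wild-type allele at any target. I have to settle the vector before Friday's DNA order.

I should order four hammerhead-crRNA-HDV units and assemble them in tandem behind a maize ubiquitin promoter used only for guides. LbCas12a gets its own strong Pol II cassette. Together, these features can make nearly every site biallelic.

It is tempting to save DNA by keeping just the outermost ribozymes, given that Cas12a can cut up an array. But I could then expect only a minority of plants to be complete mutants, despite the strong promoter. Nor can I keep all the ribozymes and hang the guides on the nuclease transcript, since half or more of those lines may have an untouched gene.

This ranking rests on few guide sets, and other groups have had mixed results, so my first batch doubles as a check. I will sequence the targets in at least 30 independent lines, separate biallelic calls from monoallelic, chimeric and wild-type ones, and find the fraction f biallelic throughout. Later batches need at least ln(0.05)/ln(1-f) lines for a 95% chance of including one such plant.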